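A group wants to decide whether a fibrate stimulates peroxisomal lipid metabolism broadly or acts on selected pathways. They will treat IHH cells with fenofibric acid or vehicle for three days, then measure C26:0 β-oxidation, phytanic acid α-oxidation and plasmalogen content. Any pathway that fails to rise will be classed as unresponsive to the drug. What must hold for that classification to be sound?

Start with what produces a response. A fibrate activates PPARα and so changes how much of certain enzymes a cell makes. Extra peroxisomal enzyme helps only if it reaches the organelle. Roughly,

working enzyme = enzyme made × fraction imported.

If that fraction is near zero, even strong induction yields little activity.

Next, the fraction depends on the route. Catalase uses PTS1. Thiolase, phytanoyl-CoA hydroxylase and alkyl-DHAP synthase use PTS2 and its receptor, PEX7. Without PEX7, α-oxidation and plasmalogens are markedly deficient, while catalase import and C26:0 β-oxidation are spared.

IHH cells can be in exactly this state. Two of the three readouts could therefore stay flat whatever the drug does, in cells that pass the usual checks. Because this is certain only for one IHH-A5 stock, the group must examine its own:

1. Stain untreated IHH and HepG2 cells for thiolase and catalase. Thiolase reports on the route that catalase misses.
2. Whatever the pattern, measure plasmalogens in each candidate line against control primary skin fibroblasts. HepG2 cells can have next to none despite importing thiolase.
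3. If both proteins are punctate in IHH, the defect is probably absent. Confirm baseline α-oxidation, then use the stock for each pathway that checks out.
4. If only thiolase is diffuse, move α-oxidation to HepG2 cells or control fibroblasts, and ether lipids to control fibroblasts, remembering that skin cells may respond differently from liver.

Should an affected stock be unavoidable, they can try co-transfecting PEX7 cDNA with PTS2-GFP and looking for puncta after three days. Restored import has been seen but not quantified, and neither lasting import nor metabolic recovery is established, so both pathways would need measuring again.

The group should call a pathway unresponsive only in cells where it demonstrably works before dosing.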